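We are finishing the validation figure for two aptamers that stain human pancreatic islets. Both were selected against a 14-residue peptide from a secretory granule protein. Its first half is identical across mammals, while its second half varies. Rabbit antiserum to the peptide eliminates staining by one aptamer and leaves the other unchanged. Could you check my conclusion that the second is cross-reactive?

The conserved half may have provoked few rabbit antibodies, leaving room for your second aptamer, so that conclusion is premature. Immobilise the antiserum's antibodies on protein A, load half the beads with peptide, wash, and add each aptamer separately. Wash again, elute, and compare recovery with and without peptide by qPCR. Enrichment of only the unblocked aptamer supports a separate epitope. Then check that a 50-fold molar excess of recombinant target reduces its islet staining while sparing an unrelated aptamer's. Leave its specificity open until you have those results.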